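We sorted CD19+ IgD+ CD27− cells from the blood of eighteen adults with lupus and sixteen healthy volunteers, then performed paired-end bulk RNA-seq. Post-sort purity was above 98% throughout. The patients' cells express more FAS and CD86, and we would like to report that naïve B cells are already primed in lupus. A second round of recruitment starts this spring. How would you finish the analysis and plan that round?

Profiles like yours arise by averaging every cell that meets the gate, including any IgD+ memory cells lacking CD27. More of those in patients could raise both transcripts without naïve cells changing. Your 98% cannot exclude this, since it relies on the sorting markers.

Start by reconstructing each donor's receptors from your reads. Assign isotypes and count mutations against germline in each sequence. Memory receptors often carry ten or more, whereas a couple is inconclusive. Calculate the switched or heavily mutated proportion, remembering that stray plasmablasts inflate read counts. If patients and controls differ, refit expression with that proportion included, or confirm priming in single cells with unmutated receptors.

Do not assume the answer, as findings conflict across labs. Memory content is disease-dependent and can be around 30% with computational CITE-seq gating, but limited evidence puts healthy fluorescence sorts near 95% unmutated. Nobody knows why.

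For spring, consider selecting CD20-low/mid, CD24-low/mid, CD21-mid cells only if contamination appears. This sacrifices yield, is untested on sorters or in lupus, and still requires checking for disease confounding.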